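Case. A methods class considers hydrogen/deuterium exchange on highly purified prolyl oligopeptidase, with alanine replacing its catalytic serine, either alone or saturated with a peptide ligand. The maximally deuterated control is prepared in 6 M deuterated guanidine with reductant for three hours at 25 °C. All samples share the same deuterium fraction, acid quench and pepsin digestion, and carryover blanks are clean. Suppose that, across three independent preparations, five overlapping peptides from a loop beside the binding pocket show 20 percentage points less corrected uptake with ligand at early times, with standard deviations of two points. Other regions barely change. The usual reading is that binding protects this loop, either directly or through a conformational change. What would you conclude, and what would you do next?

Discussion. Start with the size of the effect. For a peptide with ten reporting amides, 20 percentage points is about two deuterons. With standard deviations of two points and three preparations per state, the standard error of the difference is at most about 1.6 points, so noise is a poor explanation. The five peptides share residues and are not independent replicates, but their agreement makes misassignment or an interfering ligand fragment unlikely.

Could the maximally deuterated control be incomplete? Unfolded amides exchange in roughly seconds near neutral pH, and three hours in 6 M guanidine with reductant allows about ten thousand seconds. Even if the control reached only 90% of its proper value, both states share that denominator. A true difference of 18 points would appear as 20, with the same sign and location.

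Could the ligand run out? Serine-to-alanine proteases can retain trace activity, typically around a millionth of normal, which is general knowledge rather than a measurement on this mutant. A turnover of ten per second would fall to about 0.04 per hour, too slow to consume excess ligand during early labelling. High purity makes a contaminating protease unlikely, and losing occupancy would tend to shrink the difference anyway.

Could handling create the apparent protection? A lower deuterium fraction or greater back exchange would affect peptides throughout the protein, whereas your conditions match and other regions barely move. The clean blanks argue against carryover, and aggregation would be unlikely to leave such a reproducible footprint only beside the pocket.

None of these alternatives holds up, so I would conclude with considerable confidence that binding slows exchange in this loop. An early difference fits a flexible segment becoming more hydrogen bonded or less exposed, although these data cannot distinguish direct contact from an induced conformational change. Next, use the existing peptide overlaps to map the protected stretch onto the structure and report it with the uptake curves. The usual reading stands without further controls.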